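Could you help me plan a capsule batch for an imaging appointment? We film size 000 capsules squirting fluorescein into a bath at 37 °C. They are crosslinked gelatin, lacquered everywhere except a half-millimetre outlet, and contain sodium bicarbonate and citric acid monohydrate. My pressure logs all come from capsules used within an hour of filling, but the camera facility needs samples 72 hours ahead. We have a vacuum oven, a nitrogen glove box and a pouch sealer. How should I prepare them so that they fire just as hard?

The peak in each of your logs marks where rising gas pressure met the outlet's remaining strength, and wet gelatin seems to lose strength as time passes. Anything that slows the gas therefore tends to lower the peak. Your oven would do just that by stripping out water that helps the acid react, and it could cost you well over half your pressure.

Use the glove box instead, set to 15–19% relative humidity. Inside it, mix six parts bicarbonate with five parts undried monohydrate by weight, put about 420 mg in each shell and bond the seam with UV-curing glue. Bag the capsules in foil in that atmosphere and heat-seal the bags. Ask the facility to keep them at room temperature, and add no drying agent, since either a fridge or a desiccant can leave shells fragile. Allow a longer recording, because they will probably fire later.

If your camera cannot tolerate that drift, keep those precautions and vacuum-dry the acid for three nights at 55 °C. You then have to buy the outlet time. Coat the wall by the powder with a more water-permeable polyurethane instead of lacquer. Next, dip the whole capsule, outlet included, three times in ethanol containing 7% of an enteric polymer soluble above pH 5.5. Do not skip the dips, as the wall change is ineffective alone. At the facility, soak each capsule in simulated gastric fluid for 30 minutes, then film it in intestinal fluid. By about an hour, it may rupture in the first bath.

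The evidence behind this is sparse, so first collect traces from no fewer than five capsules immediately and five at 72 hours. Note the assembly humidity, initial lag, later slope and point of failure, and check the peaks against what your jet needs. Suspect early reaction if you find caked powder and wall holes, or water shortage if intact capsules stall. If the appointment slips by a fortnight, make a new batch.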